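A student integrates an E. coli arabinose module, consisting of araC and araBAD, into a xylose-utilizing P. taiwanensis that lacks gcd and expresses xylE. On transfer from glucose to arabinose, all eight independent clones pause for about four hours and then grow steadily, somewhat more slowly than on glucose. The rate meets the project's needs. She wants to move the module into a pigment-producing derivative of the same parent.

**Question 1. When would a lag be a reason to postpone the transfer?**

It would be a reason if it were long and differed widely among cultures. Growth might then come from mutants that had disabled a harmful part or toned down an overactive one. E. coli araE can be such a part in this host, even in single copy. She would need to isolate, sequence and rebuild first.

**Question 2. Does that concern apply to her clones?**

It does not. All of them start together within hours, too early for rare mutants to take over, and her module contains no araE. A brief, shared pause is expected while cells induce enzymes for a new sugar.

**Question 3. What should she do next?**

She should transfer the module unchanged, verify the insertion, and grow several producer clones on arabinose beside her present strain. Outcomes with these modules are not consistent across labs, so she should confirm that the lag and the slope of ln(OD) against time remain acceptable, then measure pigment yield.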